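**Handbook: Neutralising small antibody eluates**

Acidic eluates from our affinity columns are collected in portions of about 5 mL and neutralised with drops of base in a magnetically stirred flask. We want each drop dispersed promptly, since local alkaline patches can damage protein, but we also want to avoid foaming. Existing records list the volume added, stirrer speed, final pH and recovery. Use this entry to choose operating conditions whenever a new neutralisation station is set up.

1. **Plan nine combinations of drop height and speed.** Use 0, 1.75 and 3.5 cm, each at 200, 400 and 800 rpm. This step matters most. A few centimetres of fall can cut mixing time roughly five- to eightfold, while doubling speed gives about three- to fivefold. Adjusting only the stirrer misses that option, and testing height only at low speed may show no benefit.

2. **Clamp the outlet and measure from the liquid surface.** Arrival speed is √(2gh), where g is gravitational acceleration and h is the fall. Falling drops probably penetrate into the circulating liquid, although this explanation is unconfirmed.

3. **Stand the flask in a flat-sided water bath and light it from behind.** This reduces reflections that would look like uneven colour.

4. **Use a protein-free indicator solution.** Acidify methyl red and thymol blue, then add one drop containing equivalent base. Film at 240 frames per second, at least four times per combination, because individual additions vary.

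5. **Extract a time from each film.** Calculate the standard deviation of normalised green intensity within a fixed region for every frame. Average the last ten frames to define the mixed value, and time the 95% approach to it. This avoids judging by eye.

6. **Compare differences with the scatter.** Repeats can vary by several seconds, so a two-second lead may mean nothing.

7. **Try promising settings on real eluate.** Check size, polydispersity and recovery, since the quickest mixing may not give the best product. Keep needle wall shear rate, 32Q/(πd³), constant, where Q is flow rate and d is bore diameter. Sensitive proteins can assemble under shear, which matters especially if you ever feed the protein through the needle.

8. **Record height with speed.** The ratios above come from a single geometry and a surrogate liquid. Measure again for other flasks, solvents, longer falls, sustained feeding or jets.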